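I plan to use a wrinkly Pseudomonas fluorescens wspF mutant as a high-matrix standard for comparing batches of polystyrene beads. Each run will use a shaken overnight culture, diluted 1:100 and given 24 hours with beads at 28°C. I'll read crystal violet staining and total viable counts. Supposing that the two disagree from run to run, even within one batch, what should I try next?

Before adjusting the stain, consider that your standard is regrown for every run, and that its defining property is expensive to maintain. Growth favours any cell that escapes such an expense. People who try to clone immortalized macrophages lacking the ion regulator WNK1 meet something similar: they recover cells that kept the gene, probably because the intended mutants die along the way.

Your expense is matrix, and the escapers would be smooth variants, probably carrying suppressor mutations. They would add to the viable count while presumably contributing less stainable material. If their share varies, you could blame the beads for a change in the bacteria.

So find out next what your standard contains. A single shaken overnight plus the bead day can leave a fifth to two-fifths of colonies smooth, although the evidence for that range is narrow. Beads do not retain only wrinkly cells. Start three cultures from separate wrinkly colonies and break up aggregates, trying 10 seconds of sonication at 30% amplitude and checking viability. Put two beads in each tube, one to stain and one to plate. Score smooth and wrinkly colonies from both the inoculum and the plated bead, and see whether those fractions track the disagreement.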